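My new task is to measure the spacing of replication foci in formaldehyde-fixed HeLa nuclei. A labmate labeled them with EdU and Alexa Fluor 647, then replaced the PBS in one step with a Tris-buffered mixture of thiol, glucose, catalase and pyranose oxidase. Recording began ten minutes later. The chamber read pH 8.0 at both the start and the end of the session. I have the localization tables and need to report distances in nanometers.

Most people would correct drift, cluster the localizations and measure distances between cluster centroids as they stand. Before doing that, I should consider whether the quick buffer exchange could have changed the nuclei.

The case I know to worry about is a sudden drop to around pH 3.6, used to make DNA dyes such as YOYO-1 flash. That can shrink fixed nuclei by roughly 40% in volume within minutes, which is why such samples are better acidified over hours with glucose oxidase. Here the chamber was at pH 8.0 throughout. Pyranose oxidase removes oxygen without acidifying, and this dye blinks because of the thiol and the light. These nuclei never met acid.

The ordinary analysis is therefore right. I will correct drift, merge detections that persist across consecutive frames, and identify foci with the same settings in every nucleus. Then I will report nearest-neighbor centroid distances along with focus counts, since missed foci lengthen the apparent spacing. The coordinates need no shrinkage correction, and future samples need no slow acidification.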